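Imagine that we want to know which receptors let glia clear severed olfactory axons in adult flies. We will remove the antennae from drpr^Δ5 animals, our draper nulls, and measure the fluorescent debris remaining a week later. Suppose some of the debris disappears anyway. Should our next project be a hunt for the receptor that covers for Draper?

Blot for Draper and test the allele over a deficiency before you start that hunt. Δ5 brains stain blank, yet head extracts give bands matching short Draper isoforms. Even the CRISPR frameshift CR1 keeps short isoforms. It remains an open question whether the Δ5 bands are working Draper, so let the genetics guide you. Measure debris in wild type, homozygotes and Δ5 over the deficiency together. Extra debris over the deficiency points toward leftover activity. If you see that, begin by deleting the coding region, confirm that the protein is gone, and score those flies.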